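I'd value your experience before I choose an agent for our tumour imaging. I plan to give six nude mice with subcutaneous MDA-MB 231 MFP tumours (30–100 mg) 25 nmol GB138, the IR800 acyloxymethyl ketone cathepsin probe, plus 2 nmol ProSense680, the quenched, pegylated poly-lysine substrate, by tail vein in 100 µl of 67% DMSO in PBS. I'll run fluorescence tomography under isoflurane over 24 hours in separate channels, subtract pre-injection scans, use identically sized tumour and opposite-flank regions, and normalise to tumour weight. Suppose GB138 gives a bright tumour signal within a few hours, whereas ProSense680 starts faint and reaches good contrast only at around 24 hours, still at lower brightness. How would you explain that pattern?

The two agents differ in both delivery and signal generation. GB138 is a small, constitutively fluorescent molecule that leaves vessels quickly, enters cells and is retained by covalent attachment to active cathepsins. ProSense680 is a large polymer that circulates for a long time, enters tumours slowly and stays dim until cleaved. Enzymatic turnover can amplify its signal only after the substrate arrives.

Because GB138 inactivates the enzymes it labels, it could conceivably suppress activation of the co-injected substrate. That would require inhibition of much of the relevant activity for many hours. A 30–100 mg tumour receives only a small share of the 25 nmol dose, free probe clears, cathepsins are continually replaced, and other proteases can also cleave poly-lysine. Bright labelling does not require high occupancy. Some suppression is possible, but it is unlikely to dominate, particularly as a day's delay is expected for this polymer alone. A ProSense680-only group would measure any contribution.

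Brightness also needs care as a measure of enzyme activity. GB138 is given at 12.5 times the nominal molar dose, and its longer wavelength generally travels through tissue better. Its early signal includes unbound probe, which pre-injection subtraction does not remove and the opposite flank only approximates. These factors could substantially affect the brightness ratio, but dose and wavelength do not readily explain the different time courses.

The likeliest explanation is thus rapid delivery and covalent retention of GB138, compared with slow accumulation and dequenching of ProSense680, whose low background eventually gives good contrast despite a weaker signal. GB138 is the better choice for earlier, brighter imaging and for identifying labelled cathepsins afterwards on a gel, with imaging timed by tumour-to-flank contrast as free probe clears. ProSense680 remains suitable for imaging at around 24 hours.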